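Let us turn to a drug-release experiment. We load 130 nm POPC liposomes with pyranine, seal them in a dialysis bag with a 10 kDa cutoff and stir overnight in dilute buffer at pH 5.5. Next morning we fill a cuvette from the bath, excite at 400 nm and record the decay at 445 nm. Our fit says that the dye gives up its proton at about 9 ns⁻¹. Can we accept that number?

You may remember that pyranine inside such liposomes can react at about half its usual rate, probably because it interacts with the concentrated lipid around it. Had we measured purified liposomes, this fast decay would send us looking for external dye. But where did we fill the cuvette? We filled it from the bath, and liposomes cannot cross that bag. We have released dye in plain buffer, with no membrane to slow it. So we compare our fit with the ordinary aqueous value, about 9 ns⁻¹, and accept it.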